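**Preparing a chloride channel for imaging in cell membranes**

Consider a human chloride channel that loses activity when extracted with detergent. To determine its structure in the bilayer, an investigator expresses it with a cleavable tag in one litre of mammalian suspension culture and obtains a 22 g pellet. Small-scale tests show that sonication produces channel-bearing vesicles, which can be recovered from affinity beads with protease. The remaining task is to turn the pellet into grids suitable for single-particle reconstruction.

The decisive addition to this workflow is gel filtration after affinity release. It is easily dismissed, because vesicles are too large for the pores and appear in the void volume. Yet that behaviour parts them from everything that does enter the pores. Without it, signal-to-noise may be too low for analysis, probably owing to a haze of residual protein, protease and small fragments. With it, contrast and particle distribution can be much improved. Ultrafiltration is no dependable replacement, as contaminants larger than the cutoff are concentrated alongside the vesicles.

All handling takes place at 4 °C, in a buffer such as 50 mM HEPES pH 7.4 containing 300 mM KCl. The sonicate is centrifuged (12,000g, 15 minutes), filtered (0.8 µm) and passed over 10 ml of Q-Sepharose. The flowthrough is bound to affinity resin in the presence of 0.5 mM fluorinated fos-choline-8, about one sixth of its critical micelle concentration. Extensive washing and protease cleavage follow.

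The released vesicles are concentrated to 0.5 ml on 100 kDa regenerated cellulose, spun (10,000g, 2 minutes) and injected onto a Superose 6 Increase 10/300 column pre-equilibrated in elution buffer. The void peak, generally found at 8.5–9 ml, is pooled and reduced to some 30 µl in a 0.5 ml, 100 kDa device. Poor recovery warrants a search of subsequent fractions, where the smallest vesicles may elute.

The sample is kept on ice and used immediately. R1.2/1.3 holey carbon grids are glow-discharged at 15 mA for 30 seconds and receive 2.5 µl at 100% humidity. After 5 seconds they are blotted for 2–5 seconds and plunged into liquid ethane. Screening determines the blot time and whether an ultrathin carbon layer helps.

These values are starting points, and the benefit rests on sparse, qualitative evidence. A towering void peak says little about purity, because scattered light registers as absorbance. The column should be abandoned only if direct eluate gives equally good contrast, distribution and class averages at the same vesicle concentration and similar ice thickness.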